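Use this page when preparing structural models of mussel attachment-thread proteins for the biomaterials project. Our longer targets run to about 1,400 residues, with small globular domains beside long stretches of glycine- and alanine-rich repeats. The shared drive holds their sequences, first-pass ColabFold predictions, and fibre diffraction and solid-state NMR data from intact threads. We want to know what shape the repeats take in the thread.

The choice of sequence search can decide the answer. ColabFold's default, MMseqs2, may align almost nothing to repeats, so even five matching coil predictions do not establish disorder. Steps 2 to 4 matter most.

1. Split the protein into fragments below about 1,000 residues, keeping domains whole. Leave repeats unmasked, because masking discards the information you need.
2. Plot the number of non-gap sequences per residue in each MMseqs2 alignment. A total count can hide bare repeats beside a well-covered domain. If the repeats are already deeply covered, expect little from another search.
3. Run Jackhmmer on each fragment against UniRef90, small BFD and MGnify, and merge the results. It can deepen a sparse alignment several hundredfold.
4. Apply minimum query coverage of 50% and minimum identity of 20%, then overlay the two depth plots to confirm that the repeats gained sequences. These thresholds are only starting values. Reduce the coverage requirement if it removes homologues of a short flanking domain.
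5. Generate five AlphaFold2 models with eight ensemble passes, and relax them with Amber. Ensemble passes resample the alignment, so extra recycles are no substitute.
6. Compare topology across models, independent runs and the protein's other repeat domains. Retain a recurring fold as a hypothesis even with pLDDT around 50, but distrust its atomic detail. Hits may match only in composition, and AlphaFold2 can produce false solenoids.
7. Test against the thread state. Compare simulated with measured diffraction and predicted with measured chemical shifts. Where available, check interstrand distances against NOE contacts and dimensions against electron microscopy. Circular dichroism alone is insufficient, because polyglycine-II and polyproline-II can resemble disorder.
8. Report both searches with each domain's depth and pLDDT, and state whether the fold depends on the alignment. Evidence for Jackhmmer's advantage is narrow, and some repeats really are disordered, so make this comparison for every target.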